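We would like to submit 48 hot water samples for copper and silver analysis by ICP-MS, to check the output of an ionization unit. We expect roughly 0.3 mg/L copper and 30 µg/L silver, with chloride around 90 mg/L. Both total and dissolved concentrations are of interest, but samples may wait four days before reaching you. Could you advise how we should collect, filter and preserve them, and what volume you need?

Please send two 50 mL portions per sample, one unfiltered for total metals and one filtered on site for dissolved metals. Four days is fine once they are preserved, but filtration cannot wait. At your chloride level, 30 µg/L silver is near its room-temperature solubility limit, and it can be lost to particles and bottle walls as the water cools.

Collect about 250 mL in an acid-washed amber or foil-wrapped HDPE bottle, since light can reduce silver to the metal. To check the unit's output, use a tap just downstream while it is dosing, and flush until the temperature is steady. First-draw samples are better for showing what remains at outlets after standing. Include a sample of the incoming water, and remember that copper plumbing also contributes.

Mix and immediately pour the total portion into a 60 mL bottle of the same type. Within 15 minutes, while the water is still warm, pass the dissolved portion through a 0.45 µm PES syringe filter into a second bottle. Use a fresh filter each time and discard the first 10 to 20 mL to limit adsorption losses.

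Then add 0.5 mL each of concentrated trace-metal-grade nitric and hydrochloric acid to both portions. Add the acids separately, wearing gloves and goggles, and never premix them. The excess chloride keeps silver in soluble complexes, making this more reliable than nitric acid alone. If you cannot handle acid on site, still filter immediately and mark the bottles as unpreserved, so we can acidify them in their original containers and hold them for at least 16 hours before analysis.

Ship the bottles in the dark at ambient temperature, with a field blank, a filtered blank and about five duplicates. Please also note the expected concentrations on the submission form. A few spare filters are worth including so we can check silver retention if the dissolved results look low.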